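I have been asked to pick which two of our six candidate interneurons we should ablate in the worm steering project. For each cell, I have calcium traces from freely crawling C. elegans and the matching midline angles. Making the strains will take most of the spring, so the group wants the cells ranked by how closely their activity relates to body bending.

These angles arise from a crawling wave with turns laid over it, and one usually shrinks as the other grows. Ranking by overall bend could therefore discard our best cell, as could signed or phase scores. I'll compute principal components from pooled wild-type postures, rebuild every frame from the leading two, and treat everything left over as turning. Then I'll sum absolute angles within each part and average both amplitudes around each cell's calcium peaks, keeping only forward runs. A shift in either that repeats across worms earns a place on my shortlist.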